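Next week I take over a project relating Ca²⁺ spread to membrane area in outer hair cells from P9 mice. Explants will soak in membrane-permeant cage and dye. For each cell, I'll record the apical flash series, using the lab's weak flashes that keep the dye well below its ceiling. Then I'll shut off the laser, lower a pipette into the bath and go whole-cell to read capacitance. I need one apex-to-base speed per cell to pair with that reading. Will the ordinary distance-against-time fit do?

The words "whole-cell" make me stop and think. When young rodent outer hair cells get their cage and dye through a whole-cell pipette, the signal moves from apex to base at about a third of the speed seen in intact, AM-loaded cells. A speed recorded in that state is unsafe to call the cell's own.

Here, the order of operations settles it. The reagents enter from the bath, and every movie is finished before the pipette touches the cell. Whether the slowing comes from incoming chelator, overall buffering or washout, breaking in afterward cannot affect frames already saved. These are intact-cell measurements.

So the ordinary analysis is right. I'll average the pre-flash frames for F₀, compute (F − F₀)/F₀ at every pixel, and display it by distance from the apex and time. I'll mark the half-rise time at each position and fit distance against those times. The slope goes into the table beside that cell's capacitance, and I'll run the protocol as handed over.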